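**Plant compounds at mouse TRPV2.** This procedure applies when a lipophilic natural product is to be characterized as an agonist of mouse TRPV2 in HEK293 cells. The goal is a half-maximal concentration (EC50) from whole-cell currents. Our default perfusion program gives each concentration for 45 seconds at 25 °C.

Time the response in a few cells before collecting any curve. At rat TRPV2 in HEK293T cells, currents evoked by the cannabinoid C16 grow greatly after heat priming but remain unfinished after minutes at 25 °C. Whether your pairing shares this behavior is unsettled, and if it does, the default program will underestimate currents.

1. Compare unheated cells with cells ramped once, without agonist, from 25 to about 60 °C at 5 °C/s. Retain priming only if it enlarges responses, since that is its purpose.
2. Use one cell per coverslip, because heat spreads.
3. At 25 °C, apply a low and the highest concentration for two to three minutes each to reveal slow growth. Run vehicle to expose solvent effects.
4. Keep the default if both responses are measurable and plateau within 45 seconds, since warming is then unnecessary.
5. Otherwise, try 42 °C, which works for C16 at primed rat channels. Adopt it if measurable currents plateau on a stable baseline.
6. If currents still rise, no steady-state EC50 is available, so check delivery and report fixed-time responses.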